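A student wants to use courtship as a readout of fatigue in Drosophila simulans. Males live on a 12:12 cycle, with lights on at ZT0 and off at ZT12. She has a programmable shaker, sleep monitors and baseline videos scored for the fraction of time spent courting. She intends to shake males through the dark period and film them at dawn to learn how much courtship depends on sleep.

A shaken male's score reflects time kept awake, mechanical stress and the hour of testing. The design follows from these three inputs.

First, the schedule must produce a deficit. In D. melanogaster, shaking over ZT12-ZT0 leaves courtship roughly intact, ZT16-ZT4 reduces it, and 16 hours impairs it severely. Her plan could therefore miss a real dependence on sleep. That pattern rests on one strain, so she should pilot 12 and 16 hours in simulans, ending each at both ZT0 and ZT4, with undisturbed males at each time.

Next, lengthening the window also adds stress, because total shaking is S = W × f, where W is window length and f is the fraction spent shaking. Holding S constant requires f₂ = f₁ × W₁/W₂. Sixteen hours at 15 seconds per minute gives four hours of shaking, so eight hours needs 30 seconds per minute.

Finally, fixing the test hour requires a shared ending, giving ZT12-ZT4 and ZT20-ZT4. With two inputs matched, poorer courtship after the long window implicates the third, prolonged waking. Her monitors should confirm that this group lost more sleep and rebounded afterward.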